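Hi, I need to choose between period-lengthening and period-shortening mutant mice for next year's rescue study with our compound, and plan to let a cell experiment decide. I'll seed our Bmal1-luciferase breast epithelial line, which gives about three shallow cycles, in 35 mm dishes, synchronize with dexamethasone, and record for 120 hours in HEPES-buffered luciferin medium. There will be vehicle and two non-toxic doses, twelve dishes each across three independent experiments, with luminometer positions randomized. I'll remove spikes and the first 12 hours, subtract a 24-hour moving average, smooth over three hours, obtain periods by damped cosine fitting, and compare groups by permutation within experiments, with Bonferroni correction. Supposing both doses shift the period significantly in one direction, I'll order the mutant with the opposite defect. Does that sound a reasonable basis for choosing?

Picture us next year with a compound that worsens the mutant's defect, despite convincing cell statistics. What could have given us the wrong sign? Luminometer position and differences between runs are unlikely culprits, because we randomize positions and permute within experiments. Non-toxic doses make cell death unlikely, and centred three-hour smoothing should barely move circadian peaks.

The weaker step is turning three shallow cycles into one period. We discard the first 12 hours, and a 24-hour moving average loses or distorts another 12 at each end, potentially leaving only about two trustworthy cycles. A damped cosine assumes a constant period, a fixed shape and a regular decay. If the compound changes the baseline, broadens a peak or alters recovery from dexamethasone, the fit can absorb that change as a longer or shorter period. With so few peaks, we can barely distinguish a temporary displacement from a difference that accumulates every cycle. Both doses could share that bias, and permutation testing would simply confirm that it is reproducible. A shift of several hours would probably keep its sign, but one of roughly an hour might not.

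We also need the direction to carry over from breast cells to mice. The core clock machinery is shared, which is reassuring, but behavioural period is set by the coupled neurons of the suprachiasmatic nucleus. A weak peripheral rhythm is an uncertain guide to that network, especially when its own period is difficult to measure.

I would add one step before ordering: test the compound on suprachiasmatic slices from reporter mice that sustain at least five or six clear cycles, looking for peaks and troughs that drift progressively earlier or later than with vehicle. We would choose the mutant from that direction and postpone ordering if no steady drift appears. I am fairly sure that the cell fit alone carries a material risk of misleading us, although it may well prove correct.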